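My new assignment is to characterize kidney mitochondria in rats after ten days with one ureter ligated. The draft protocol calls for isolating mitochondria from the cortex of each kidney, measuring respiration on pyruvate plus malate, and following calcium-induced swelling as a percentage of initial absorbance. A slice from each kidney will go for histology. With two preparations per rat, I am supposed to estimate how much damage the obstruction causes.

The draft assumes that the unligated kidney stays normal. In male BALB/c mice at day 14, it doesn't: its isolated cortical mitochondria lose about half their ADP-stimulated respiration on succinate. The cause is unknown, and the effect isn't established for rats or for ten days, so I need to check it in our animals.

First, and most important, I'll add sham-operated rats, harvest them at ten days and sample the side that is ligated in the others. Without them, similar results from two kidneys could mean either no damage or damage to both.

Second, I'll add respiration on succinate plus rotenone. In the mice, contralateral respiration on pyruvate plus malate looks normal, as do steady membrane potential and protein yield. Our draft would miss that kind of defect.

Third, I'll run swelling at equal protein concentration and report absolute absorbance at 520 nm, including the reading before calcium. Limited mouse evidence suggests that both sides start low, and converting to percentages would erase any baseline gap.

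Fourth, I'll compare sham, contralateral and obstructed kidneys as three groups for every endpoint. That includes the sections, since contralateral mouse kidneys show extra tubular apoptosis, proliferation and lipid peroxidation. The arithmetic shows what a comparison between sides leaves out:

Obstructed − contralateral = (obstructed − sham) − (contralateral − sham).

A shared loss shrinks the apparent effect, while a change confined to the contralateral side can create one.

Fifth, I'll decide what size of change matters for each endpoint and calculate the confidence interval for contralateral minus sham. Only where that interval excludes a meaningful change can the unligated kidney stand in, and only for that endpoint at ten days. A nonsignificant difference isn't enough.

I'm returning the protocol with sham rats added and obstructed minus sham as the main estimate.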